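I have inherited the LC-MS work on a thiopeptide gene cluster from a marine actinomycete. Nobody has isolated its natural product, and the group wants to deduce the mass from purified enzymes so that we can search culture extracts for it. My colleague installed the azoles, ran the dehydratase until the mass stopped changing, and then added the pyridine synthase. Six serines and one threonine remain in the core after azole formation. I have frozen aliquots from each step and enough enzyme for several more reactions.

An endpoint mass records which sites had time to react, and those need not be the sites modified in the cell. Our dehydratase worked with no ring closure to interrupt it, so it may have converted normally spared residues. If I simply take the largest peak as the natural product, we could search the extracts for something at least 18 Da too light.

For this batch I should expect six water losses, or seven if the threonine reacts. I will count them on the linear intermediate, subtracting 20.026 Da per azole and 18.011 Da per dehydration. Removing the leader amide and another 18.011 Da gives the neutral macrocycle. I will extract its ions and those two waters to either side and in between, then assign sites by MS/MS.

My concern comes from lactazole, where the kinetic explanation is only inferred, and other pathways really do install azoles first. I will therefore compare our schedule with two others: dehydratase and synthase together after the azoles, and everything together from the start. The last gives my leading candidate, pending a retention and fragmentation match to material from the organism.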